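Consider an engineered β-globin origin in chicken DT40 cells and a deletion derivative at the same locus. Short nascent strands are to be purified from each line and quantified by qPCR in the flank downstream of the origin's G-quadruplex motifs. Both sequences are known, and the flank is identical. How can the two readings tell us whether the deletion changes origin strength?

A qPCR reading counts nascent strands that contain the amplicon. It therefore reflects the origin's activity, the amplicon's position and the primers' efficiency. Calibrating each pair on its line's genomic DNA accounts for efficiency. Write the calibrated signal as S(construct, d), where d is the distance from the last required motif, 3′ along the G-rich strand.

Let the parent's amplicon lie at D, and let the deletion remove L bases between motif and amplicon. Bases removed elsewhere do not count. A shared pair gives S(short, D − L) / S(parent, D), which equals:

[S(short, D) / S(parent, D)] × [S(short, D − L) / S(short, D)]

The first factor compares origins, provided initiation stays in place relative to the motifs. The second compares two positions on one origin. For this shortened origin, it is about two when the nearer position is roughly 150 bp and L is a little under 200 bp. That value is not a constant to divide out.

Measuring at D makes the second factor one. So move the derivative's amplicon about L bases outward and report S(short, D) / S(parent, D).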